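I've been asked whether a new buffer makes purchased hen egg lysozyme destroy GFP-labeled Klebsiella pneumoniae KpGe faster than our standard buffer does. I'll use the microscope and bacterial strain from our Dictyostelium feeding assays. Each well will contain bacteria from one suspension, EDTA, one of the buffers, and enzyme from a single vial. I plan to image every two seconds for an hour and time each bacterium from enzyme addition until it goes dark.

The strain and readout remind me of the amoeba assay, where I would have to think about harvest density. Inside Dictyostelium discoideum DH1-10 grown to 2–5 × 10⁶ cells/mL, KpGe loses fluorescence with a half-life of some 15 minutes, although only a few are expected with sparse cultures. When looking for faster killing there, I would time the control first, match densities, and use dense amoebae only if I needed a slower baseline and they gave me one.

My wells contain no amoebae, though. Whether that slowness comes from crowding, the amoeba stock or the way the cells are assayed, it concerns destruction inside a living cell. Here the activity comes from a purchased enzyme at a concentration I set, and both buffers get the same enzyme and the same bacteria. There is no amoeba culture to match, and the quarter-hour figure has no bearing on my timings.

I'll run the buffers side by side, time bacteria from enzyme addition, and censor those still bright at the end. Then I'll compare the fluorescence survival curves across independent runs, just as planned.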